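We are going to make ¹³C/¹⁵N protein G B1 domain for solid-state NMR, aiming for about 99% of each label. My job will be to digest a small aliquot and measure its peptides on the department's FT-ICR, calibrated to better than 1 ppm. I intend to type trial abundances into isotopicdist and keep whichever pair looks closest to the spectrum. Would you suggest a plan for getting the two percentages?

Appearance won't separate the labels, because swapping one for the other preserves the shape. You need accurate centroids, and edited isotopicdist can miss those by over 5 ppm in highly enriched peptides.

Check that its lightest peak at 100% equals unlabeled monoisotopic mass + 1.0033548 × carbons + 0.9970349 × nitrogens, and that js-emass agrees at your enrichment. Any miss of around 1 ppm or more means moving to js-emass and verifying that likewise. Then search both percentages with 1 ppm matching, as works for ubiquitin, and accept a sharp minimum in intensity error.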